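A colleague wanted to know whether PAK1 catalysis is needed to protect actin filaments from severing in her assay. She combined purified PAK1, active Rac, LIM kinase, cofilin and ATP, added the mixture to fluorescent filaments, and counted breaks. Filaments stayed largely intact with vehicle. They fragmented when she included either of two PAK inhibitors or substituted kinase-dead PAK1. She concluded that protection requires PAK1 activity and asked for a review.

These counts arise from a short phosphorylation chain. PAK1 activates LIM kinase, which phosphorylates cofilin and stops it severing actin. Blocking the first step leaves cofilin active, and filaments break.

Agreement between inhibitors and kinase-dead PAK deserves more suspicion in living fibroblasts. There, inactive PAK seems to collect as a scaffold and stimulate excess PI3K signalling, so all these reagents can share a gain of function. That behaviour has not been consistent across labs. Anyone working in cells should check it through phospho-AKT, cortactin rings and spreading, and ask whether the defect persists under PI3K co-inhibition.

Her reaction, however, is assembled from purified proteins. It contains neither PI3K nor a membrane in which PIP3 could form, so that route cannot operate, and a PI3K inhibitor would have no pathway to suppress.

The usual reading stands. The inhibitors and the mutant together show that protection in this mixture needs PAK1 catalysis. She should report breaks per unit filament length per minute across independent reactions and keep her conclusion.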